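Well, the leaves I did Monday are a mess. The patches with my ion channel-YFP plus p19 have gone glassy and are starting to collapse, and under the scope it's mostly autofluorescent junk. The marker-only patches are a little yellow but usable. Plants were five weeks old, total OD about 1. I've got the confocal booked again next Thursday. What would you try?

I'd express less channel and image earlier. Glassy, collapsing patches are dying tissue, and since the marker patches survived, the likeliest cause is too much channel upsetting ion balance, with p19 pushing it higher. The yellowing in the marker patches suggests that the bacterial load or plant condition is contributing too.

For Thursday, infiltrate on Tuesday and again on Wednesday morning, giving you roughly 48 hours and 24 to 30 hours. On each day, try the channel strain at OD 0.05, 0.1 and 0.2 without p19, plus one patch at 0.1 with p19 at 0.05 in case the signal is weak. Keep the marker near 0.1 and the total below about 0.4. Wash the bacteria and resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 micromolar acetosyringone. Five-week-old plants are fine if they're healthy and not flowering. Use young, expanded leaves on at least three plants, and keep them around 22°C.

Include a marker plus p19 patch and one with your original mix, at the same total OD. If only the channel mix collapses, the channel is responsible. If both do, suspect p19 and bacterial load, and if a buffer-only patch suffers, look at the plants or infiltration pressure. With spare plants, run this now and check daily on any fluorescence microscope to find your window.

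At the confocal, start with the lowest dose and pick dim cells that still show cytoplasmic streaming. Collect a narrow YFP band, about 520 to 550 nm, and compare with a patch lacking YFP at the same settings, because dying cells fluoresce broadly. The margins of Monday's patches may still have a few usable cells if you can look today.

If even low doses kill the tissue, move to an estradiol-inducible construct and image 6 to 24 hours after induction, or use a milder promoter such as UBQ10. A nonconducting pore mutant is another option if one is known, though you'd need to check that it traffics normally.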